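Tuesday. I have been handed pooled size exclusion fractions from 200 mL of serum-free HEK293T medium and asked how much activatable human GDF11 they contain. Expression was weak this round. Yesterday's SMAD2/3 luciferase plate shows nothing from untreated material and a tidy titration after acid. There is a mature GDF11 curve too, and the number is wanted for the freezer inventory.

I can't assign that signal yet. A latent host factor would titrate just as tidily, and weak expression makes it matter more.

I'll rerun unsaturated dilutions with and without 100 nM GASP1, checking that it silences comparable mature GDF11. I'll convert both readings to concentrations, subtract, and multiply by the dilution. Only those GASP1-sensitive equivalents enter the inventory.

I also need 200 mL of empty-vector medium, identically purified and acidified, which should match the unblocked remainder. If that dominates, I'll purify further. Reporter cells expressing the activating protease TLL2 will provide my acid-free confirmation.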